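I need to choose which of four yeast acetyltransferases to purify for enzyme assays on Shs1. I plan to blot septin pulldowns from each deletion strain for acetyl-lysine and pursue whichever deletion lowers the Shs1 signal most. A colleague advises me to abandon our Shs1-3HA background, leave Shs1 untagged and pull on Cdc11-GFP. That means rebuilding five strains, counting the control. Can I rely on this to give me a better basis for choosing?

Yes. Untagged Shs1 recovered through Cdc11 gives a much stronger acetyl-lysine signal than Shs1 with C-terminal triple-HA or GFP. Your choice depends on seeing a decrease, and the HA background would weaken even your control before you had deleted any enzyme. Shs1-3HA also runs with Cdc3, which prevents you from judging its amount on a stained gel. The new strains solve both problems, and will report on the Shs1 that purifies with Cdc11.

Put Cdc11-GFP into the control and all four deletion strains, leaving SHS1 alone. Add an shs1 deletion carrying the same bait to identify the band. Capture the complexes on anti-GFP beads and wash three times in 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40. Run each eluate on two 7.5% gels, one for blotting and one for silver staining.

Divide the acetyl-lysine signal by the stained Shs1 amount, so that poor recovery cannot pass for lost acetylation. Purify first the enzyme whose deletion lowers that ratio most across independent cultures.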